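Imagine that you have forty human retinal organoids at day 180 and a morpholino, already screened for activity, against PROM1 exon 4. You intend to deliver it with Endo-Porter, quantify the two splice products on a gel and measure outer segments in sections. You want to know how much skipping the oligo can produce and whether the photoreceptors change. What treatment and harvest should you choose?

These organoids are mature, and their photoreceptors no longer divide, so a schedule borrowed from cell lines deserves scrutiny.

The gel reports S/(S + I), where S is skipped transcript and I is exon-containing transcript. A morpholino redirects new splicing and leaves finished mRNA unchanged. The ratio therefore depends on elapsed time as well as potency.

Here that ratio climbs for four weeks, even after one dose. Persistent oligo, combined with slow penetration, endosomal release and mRNA replacement, might explain this, but that explanation is untested. Continued uptake from the medium might also, so one dose followed by washout cannot be trusted.

It follows that a low ratio after a few days cannot condemn an active oligo. Concentration is a poor substitute for time, since toxicity increases from 25 µM. Repetition helps: expect roughly half of transcripts skipped with weekly dosing, versus roughly a third with one dose. Those expectations rest on one oligo and line, so verify your own ratio.

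Give 10 µM with 6 µM Endo-Porter weekly, include age-matched morpholino controls, and monitor lactate dehydrogenase against untreated organoids. Harvest for both measurements at week 4.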